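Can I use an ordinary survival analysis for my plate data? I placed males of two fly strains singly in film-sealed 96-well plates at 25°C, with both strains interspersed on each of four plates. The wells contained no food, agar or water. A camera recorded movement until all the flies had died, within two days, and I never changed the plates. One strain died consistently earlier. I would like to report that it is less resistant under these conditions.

Yes, the usual analysis fits. Unchanged plates become a concern when flies spend weeks sealed in with moist food. Water can then condense into droplets that apparently kill some strains more readily than others, which is the reason for replacing such plates every two to three days. Your wells held nothing moist to supply those droplets, and the run ended within two days. Transfers would only have added handling.

Take each fly's last movement as its estimated death time, applying the same rule to both strains, and count from when it was loaded. Censor any escapees at their last observation. Plot Kaplan–Meier curves, give each strain's median with a confidence interval, and compare the strains using a log-rank test stratified by plate. Check that the direction agrees across plates, and repeat with independently reared flies if these all came from one batch.

You can then describe the result as a difference in survival without food or water. That is the stress you imposed, so keep the claim to that trait.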